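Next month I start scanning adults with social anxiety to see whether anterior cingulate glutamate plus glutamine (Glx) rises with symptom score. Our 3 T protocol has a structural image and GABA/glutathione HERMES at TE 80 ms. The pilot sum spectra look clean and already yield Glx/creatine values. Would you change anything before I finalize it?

The usual choice is the sum, since it keeps every transient without subtraction, but its Glx can depend on linewidth. In the adult cingulate, its between-person SD is typically 20–25% of the mean, versus roughly 10–17% for the GABA difference spectrum. Neither dependably ranks individuals like short-TE PRESS, however you rescale them, which undermines a symptom correlation.

Add short-TE PRESS in the same voxel as your primary outcome, and leave HERMES Glx exploratory. Experience elsewhere is mixed, so compare SD/mean and linewidth correlations for all three estimates before opening the symptom scores.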